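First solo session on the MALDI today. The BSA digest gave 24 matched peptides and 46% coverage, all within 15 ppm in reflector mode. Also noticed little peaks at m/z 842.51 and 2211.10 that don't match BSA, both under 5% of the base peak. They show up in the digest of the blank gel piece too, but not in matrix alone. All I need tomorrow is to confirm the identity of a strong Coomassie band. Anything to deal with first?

No, you're ready to go. The peaks at 842.51 and 2211.10 are the classic autolysis products of porcine trypsin, which is why they appear in the blank gel digest but not in matrix alone. At under 5% of the base peak they are harmless, and 24 peptides with 46% coverage within 15 ppm is a good BSA result.

They also make handy internal calibrants. Use monoisotopic values of 842.5094 and 2211.1040 if both peaks are well defined, then exclude them from the list you search. If a strong sample swamps them, calibrate on an adjacent standard spot.

Tomorrow, keep the same protocol and instrument settings. Cut the band tightly with a clean blade, wear gloves to keep keratin down, and destain thoroughly. Take a blank gel piece through alongside it and spot some of today's BSA digest as an instrument check. Spot your sample both neat and diluted about 1:5, since a strong band often gives a better spectrum diluted.

Search the appropriate species plus common contaminants, including the expression host and your construct if the protein is recombinant. Choose trypsin, one missed cleavage, about 25 ppm tolerance, variable methionine oxidation and fixed carbamidomethyl cysteine if you used iodoacetamide. A significant score well clear of the next unrelated hit, with most of the strong peaks assigned and a mass that fits the gel, confirms the identity. If it is borderline, MS/MS on two or three strong peaks should settle it, provided your instrument can do it.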